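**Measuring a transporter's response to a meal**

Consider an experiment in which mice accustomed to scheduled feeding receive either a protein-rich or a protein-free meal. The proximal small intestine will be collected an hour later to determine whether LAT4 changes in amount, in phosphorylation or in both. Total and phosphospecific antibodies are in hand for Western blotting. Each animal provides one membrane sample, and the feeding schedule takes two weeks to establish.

Most workers would first reach for a glass slide and liquid nitrogen. Yet scraped mucosa can yield LAT4 so degraded that the entire cohort is lost. The probable cause is that scraping tears cells while mixing in mucus and digestive proteases. The decisive precaution is to wash thoroughly and detach whole villi before lysis. Although slower, this gives usable protein in which phosphorylation changes can still be seen.

**Washing.** Use calcium- and magnesium-free PBS and maintain 0–4°C. Protease and phosphatase inhibitors belong in the collection and lysis solutions, and preferably in the EDTA solution. Open the segment and clear its surface with a coverslip angled at 45°, without lifting the mucosa. Transfer 1–2 cm lengths to 20 mL PBS, then wash three times in that volume with 10 seconds of vigorous shaking.

**Villus release.** Rotate the tissue slowly for 30 minutes in PBS with 2 mM EDTA. Replace the liquid with 20 mL PBS, invert gently five times and collect the suspension. Obtain a second fraction with fresh PBS and 15 forceful inversions. Examine both, modifying the agitation if villi are scarce. Sediment the villi at 1,500 rpm (approximately 400 × g) for five minutes, then rinse in PBS at 1,000 rpm for three minutes, discarding the supernatant.

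**Membrane preparation.** Apply two five-second sonication pulses in 200 µL of buffer (200 mM mannitol, 80 mM HEPES, 41 mM KOH, pH 7.5). Remove debris at 2,000 × g for 15 minutes and centrifuge the supernatant at approximately 100,000 × g for one hour. Snap-freeze the membranes in 30 µL of buffer and store them at −80°C.

**Measurement.** Hold 15 µg protein in reducing Laemmli buffer at room temperature for 20 minutes before loading. Abundance is total LAT4/actin, and phosphorylation is (phospho-LAT4/actin)/(total LAT4/actin).

**Limits.** The advantage over scraping rests on limited, qualitative evidence, and phosphorylation may drift during isolation. Examine a pilot blot for fragments and loss of full-length LAT4, ideally with knockout tissue. LAT4 also degrades in warm villi, so restrict any 37°C treatment to about 10 minutes, and never exceed 20. These fractions are unsuitable for studying crypts.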